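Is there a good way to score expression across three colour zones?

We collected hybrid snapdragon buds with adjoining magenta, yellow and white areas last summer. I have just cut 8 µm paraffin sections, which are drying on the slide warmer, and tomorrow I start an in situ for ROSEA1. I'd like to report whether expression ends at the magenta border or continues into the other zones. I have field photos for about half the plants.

Best answer: Your sections still have their wax on, so they may still have their colours. Snapdragon anthocyanins and aurones can come through fixation and embedding with the zones distinguishable. It is tomorrow's dewaxing and processing that would erase them.

Put a dry, unstained slide under brightfield today. If you see the zones, photograph every section going into the run, including those from plants without field photos. Use one exposure and white balance, capture overviews and border close-ups, and note orientation. Delay the run until those pictures are clear.

After signal development, capture matching fields and register them on veins or distinctive cells. Draw pigment and RNA borders separately, then count the intervening epidermal cells in several flowers. Use spare landmarks to estimate registration error, and call anything smaller unresolved. Include a sense control for lingering pigment.

Field photos are only a fallback, because they show curved surfaces before shrinkage. However, the positional accuracy of colour in wax hasn't been measured, so check fresh material before trusting very small offsets.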